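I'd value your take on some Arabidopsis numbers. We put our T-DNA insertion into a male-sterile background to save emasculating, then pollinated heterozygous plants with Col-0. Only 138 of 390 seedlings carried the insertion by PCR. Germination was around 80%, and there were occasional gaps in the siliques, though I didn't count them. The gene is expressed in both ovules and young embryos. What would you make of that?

My best bet is that seeds inheriting the insertion maternally often fail to germinate. The deficit is real (35% against 50%, p < 0.0001). You're about 114 carriers short, and roughly 100 seeds didn't germinate, which could explain nearly all of it.

1. A maternal effect or dosage problem in the embryo or endosperm fits best. It predicts that the failed seeds are mostly carriers.
2. A partial female gametophyte defect could contribute, but alone it would leave about 23% of positions empty, which is more than occasional gaps.
3. PCR could be missing carriers. Retest about 24 negatives with an internal control.

The quickest test is to sow leftover seed on half-strength MS without selection, stratify for three days, and genotype whatever hasn't germinated a week later. Remove the seed coats, since maternal tissue carries the insertion.

Next time, pollinate male-sterile noncarrier siblings alongside, because hand pollination also leaves gaps. Open ten siliques per genotype after eight to ten days, counting tiny unfertilized ovules separately from aborted seeds.

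Also put pollen from a fertile heterozygote onto noncarriers. Normal transmission would support a maternal defect. If that pollen is about half dead by Alexander staining, suspect a T-DNA translocation. Either way, confirm with a second allele or complementation before blaming the gene.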